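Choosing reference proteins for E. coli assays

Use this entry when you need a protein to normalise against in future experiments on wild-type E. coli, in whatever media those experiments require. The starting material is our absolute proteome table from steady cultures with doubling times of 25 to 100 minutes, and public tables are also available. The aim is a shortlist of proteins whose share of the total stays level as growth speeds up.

An E. coli protein's slope against growth rate often changes from one dataset to another, even in sign, so a level line in our table may tilt elsewhere. Nobody has settled whether noise or real regulation is responsible.

1. Add independent wild-type, steady-state datasets with many conditions, each spanning at least twofold in growth rate. Our table cannot confirm itself.
2. Convert them to copy fractions on one reference genome, so that the numbers are comparable.
3. Keep genes detected in at least half of each dataset's conditions, and add 10⁻⁸ so that zeros can be logged.
4. Fit ln(fraction) against growth rate separately in each, and list the slopes side by side. This is the decisive step. Examine size as well as sign, because tiny slopes flip easily.
5. Label any combined slope, Σ(k/SE²)/Σ(1/SE²) for slopes k with standard errors SE, as a weighted average of these datasets. Show its components, because opposing slopes can cancel.
6. Mark proteins that are level in just one dataset as unconfirmed, and shortlist those that stay near zero throughout.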